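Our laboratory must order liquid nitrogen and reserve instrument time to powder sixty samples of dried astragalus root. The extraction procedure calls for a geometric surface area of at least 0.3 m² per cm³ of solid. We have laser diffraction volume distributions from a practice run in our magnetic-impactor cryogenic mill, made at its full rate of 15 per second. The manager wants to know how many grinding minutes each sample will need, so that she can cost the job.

Establish the best impactor rate before estimating any minutes. The reason follows from how surface is created.

A sphere has area 6/d per unit volume. For volume fractions vᵢ at diameters dᵢ, this gives S = 6Σ(vᵢ/dᵢ) = 6/D[3,2]. Your target therefore requires D[3,2] of 20 µm or less.

New surface comes from blows, whose number is proportional to rate times duration. Counting them predicts fineness only if they remain equally effective. A rapidly reversing field might shorten the stroke and weaken them. That mechanism is unproven, but full speed can yield only about half the surface of a middle rate, with little gain from running longer. Extrapolating your practice run could thus budget for a target you never reach.

So hold time constant and mill equal loads at 8, 10, 12 and 15 per second, using a 5-minute precool, four 3-minute cycles and 1-minute pauses. Select the largest S, and replicate that rate and its neighbors. Then find the shortest duration that reliably meets the target, add cooling and handling, and multiply by sixty.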